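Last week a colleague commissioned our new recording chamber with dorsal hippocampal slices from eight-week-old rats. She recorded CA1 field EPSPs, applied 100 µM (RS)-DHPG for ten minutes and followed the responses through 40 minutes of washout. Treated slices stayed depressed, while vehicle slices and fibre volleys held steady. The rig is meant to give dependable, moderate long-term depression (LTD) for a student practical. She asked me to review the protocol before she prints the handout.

Keep the 100 µM application and print the handout. That concentration causes trouble when someone wants the largest LTD a slice can express, or compares that capacity between groups. It gives only about half-maximal LTD in adult rat CA1, so finding the dorsal ceiling takes about 1 mM, with a check at 3 mM. Her practical needs only dependable, moderate depression, which is just what the customary concentration provides. Her steady controls support reading the change as LTD, and there is no reason to use more drug.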